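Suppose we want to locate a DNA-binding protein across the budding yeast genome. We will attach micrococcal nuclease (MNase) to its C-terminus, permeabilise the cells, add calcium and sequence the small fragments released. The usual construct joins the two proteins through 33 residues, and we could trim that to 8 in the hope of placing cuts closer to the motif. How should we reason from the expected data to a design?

Each fragment end records a cut, made either at a binding site or as background. Free nuclear MNase, expressed at least as highly as the factor, estimates the background. At each base, therefore:

Signal = G × (fusion ends / fusion mapped fragments − control ends / control mapped fragments),

where G is genome size.

This reveals binding only if the fusion cuts. An inactive fusion and an absent protein can both leave an empty map, so activity must be established separately.

Trimming does not guarantee activity. Abf1 and Reb1 keep essentially the same patterns, yet bench experience is that Rap1 goes from strong cutting to none detectable. As the cause is unknown, predicted distance to DNA cannot tell us which outcome to expect.

It follows that we must observe cutting directly. Run DNA from sequence-verified long-linker, short-linker and free MNase strains on a gel, before and 2.5 minutes after calcium. Sequence either fusion if both smear more than the control, or the successful one if only one does. If neither does, check expression, permeabilisation and longer digestion, then try the other terminus. Without that gel, keep 33 residues.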